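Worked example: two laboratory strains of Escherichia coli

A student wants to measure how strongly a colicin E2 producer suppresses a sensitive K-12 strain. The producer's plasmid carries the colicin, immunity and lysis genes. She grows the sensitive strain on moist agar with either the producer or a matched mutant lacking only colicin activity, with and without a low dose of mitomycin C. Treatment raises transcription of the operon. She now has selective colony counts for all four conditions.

Before interpreting an induced co-culture, ask how the bacteriocin reaches its target. Some, such as syringacin M, have no known dedicated lysis gene. Induction can then raise transcription without causing suppression, probably because the protein remains in the cells. Such cases call for drying an established mixture and regrowing it on fresh medium.

This plasmid, however, encodes a lysis protein. The SOS response drives both colicin production and its release, so ordinary induction is appropriate and no drying step is needed.

The student should analyse the counts she has. For each treatment, she calculates log10(sensitive CFU with mutant / sensitive CFU with producer), then reports the mean and its uncertainty across independent cultures. A value of 1 means tenfold suppression, and zero means none. Comparing mixtures at the same dose accounts for the drug's direct harm to the sensitive strain. She should also confirm that producer and mutant reached similar numbers. Some suppression without treatment would be unsurprising, because a small fraction of cells induce spontaneously.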